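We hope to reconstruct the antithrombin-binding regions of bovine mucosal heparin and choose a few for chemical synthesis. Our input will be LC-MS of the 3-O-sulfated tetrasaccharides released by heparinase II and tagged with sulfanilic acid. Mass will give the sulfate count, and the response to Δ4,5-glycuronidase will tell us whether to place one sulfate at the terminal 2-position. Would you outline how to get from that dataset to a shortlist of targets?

These fragments arise because heparinase leaves certain linkages near a 3-O-sulfated glucosamine uncut, while each cut it does make creates an unsaturated uronic acid. A 2-O-sulfate protects that residue from glycuronidase. In your type of digest, however, most fully N-sulfated, 3-O-sulfated tetrasaccharides with a free 2-OH also go uncleaved. Expect about a quarter of the resistant tetrasaccharide peaks to lack the sulfate you would give them. Since mass fixes the total, each mistake also takes a sulfate away from its true position, and you could synthesize the wrong isomer.

1. Bring 100 µL of tagged digest to 300–500 µL with 5 mM sodium phosphate, pH 7.0.
2. Incubate it with 20 milliunits of Δ4,5 2-O-sulfatase at room temperature for 24 hours.
3. Analyze it beside untreated and glycuronidase-treated portions, verifying that sulfatase converts ΔIs-IIsglu and glycuronidase removes ΔIIs-IIsglu.
4. Place a terminal 2-O-sulfate wherever sulfatase shifts signal to a product 80 Da lighter. Give peaks that withstand both enzymes a probable free 2-OH.

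Then locate the remaining sulfates, and draw your shortlist from those assignments.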